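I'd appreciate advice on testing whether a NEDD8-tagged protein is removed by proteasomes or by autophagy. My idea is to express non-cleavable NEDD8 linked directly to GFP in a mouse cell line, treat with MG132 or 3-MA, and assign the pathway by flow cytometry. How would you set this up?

The natural approach is to exclude whichever pathway gives no shift. However, this fusion is dim in mouse EL4 cells, where 3-MA raises protein two- to threefold without detectably raising fluorescence. Your line could behave similarly.

Add SIINFEKL between NEDD8 and GFP. In EL4, turnover stays rapid and the response to MLN7243 grows substantially. In your cells, compare fluorescence gained per blotted protein gained against a known ubiquitination-dependent unstable GFP (10 µM MLN7243 versus DMSO, 3 h). That tests only ubiquitination blockade, so settle any negative MG132 or 3-MA result with a GFP blot.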